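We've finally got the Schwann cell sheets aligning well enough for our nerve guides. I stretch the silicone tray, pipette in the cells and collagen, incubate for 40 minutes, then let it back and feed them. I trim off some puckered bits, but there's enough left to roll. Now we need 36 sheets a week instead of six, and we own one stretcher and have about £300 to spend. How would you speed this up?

I'd try releasing after about five minutes at room temperature, while the collagen is partly liquid, then incubating off the stretcher. Short, new fibrils can still turn into line, whereas a set gel buckles, which probably explains your puckering. At roughly ten minutes a tray, 36 sheets takes about six hours a week.

Compare holds of 5, 10 and 15 minutes with your usual method, and take the earliest that aligns well. Check viability at day 3 against an unstretched sheet, since release after setting can cause delayed death in neurons, though Schwann cells may tolerate it.

Spend the money on silicone for more trays, and test them against your present ones. Trays may become the real limit, because each is occupied until its sheet comes out, and two sessions a week needs at least 18.

Keep everything on ice and neutralise only one batch of collagen at a time, adding the cells last and remixing gently between trays. Start expanding the Schwann cells now, and check that your consumables budget covers six times the collagen.

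If your sheets do need 40 minutes stretched, six simple holding frames would give you 36 in six batches. Each can be two clamping bars on stainless threaded rods, with wing nuts for gradual release and spacers to fix the length. Use aluminium or acetal, since acrylic crazes with ethanol, and allow roughly £20 a frame.

Build one first and compare it with the stretcher using the same mix. Check the strain by measuring between ink dots on the tray, confirm that it doesn't slip over 40 minutes at 37 °C, and match your present release speed. If alignment and viability agree, make the others.

Without frames, the long hold takes about an hour a cycle, or seven or eight runs every weekday. A better fallback is a wider or multilane tray giving three sheets per stretch, which cuts the job to 12 runs. That works if your stretcher has the width and force, but check alignment in the outer lanes before committing.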